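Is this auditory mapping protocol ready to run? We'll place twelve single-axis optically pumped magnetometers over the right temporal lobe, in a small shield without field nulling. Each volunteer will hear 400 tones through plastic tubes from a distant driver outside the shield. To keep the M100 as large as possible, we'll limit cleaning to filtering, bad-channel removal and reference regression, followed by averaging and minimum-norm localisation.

Earphone artefacts would be most people's concern, but your tubes and remote driver take care of those. I would question choosing the processing to maximise amplitude. Where signal and interference partly share a pattern, protecting all of the former means admitting the latter, sometimes in far greater quantity.

For you, that pattern is a field uniform across the temporal patch. It includes some of the M100 and potentially much of the environmental noise left by regression. You could get large waveforms and unreliable locations. For median nerve responses on such arrays, removing it can halve sensor amplitude while improving signal-to-noise ratio (SNR). A similar benefit for tones is plausible, but needs checking.

Add first-order homogeneous field correction after regression as a provisional step, and let SNR decide its fate. Apply the projector M to both data and lead field, and invert at three below your channel count. Nearly parallel sensors covering only one field lobe can lose too much, so calculate ‖Ml‖/‖l‖ for the auditory source's lead field l. This should exceed the fraction of baseline noise retained. Finally, analyse the same trials with and without correction, keeping it if M100 SNR improves across volunteers and the maximum lies near auditory cortex.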